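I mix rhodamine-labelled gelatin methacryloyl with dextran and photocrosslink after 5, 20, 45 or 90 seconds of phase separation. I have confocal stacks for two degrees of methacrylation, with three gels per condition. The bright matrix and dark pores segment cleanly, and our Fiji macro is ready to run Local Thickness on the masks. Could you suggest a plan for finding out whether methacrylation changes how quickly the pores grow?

Running the macro straight away could show slower growth in a gelatin whose pores are just as wide. Coarsening can trap labelled droplets inside pores, sometimes in only one formulation, and Local Thickness treats them as walls. One central speck can halve the largest inscribed diameter despite perfect segmentation.

Scroll through every condition, starting at 90 seconds. If the pores are empty, run your macro unchanged. Otherwise, label the matrix's connected components in 3D and, in a copied mask, convert fully enclosed islands to pore space. Avoid filling individual slices, which erases real struts, and judge components at the stack edge by eye. Keep the originals for phase fractions.

Plot mean local thickness against time from both masks for both gelatins. A gap that closes after filling came from droplets.

Filling rests on geometry and has had little validation, so check it against manual wall-to-wall widths, including droplet-free gels to reveal any offset between methods. Report marked manual values where droplets merge with walls, and image deeper if pores outgrow your stacks.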